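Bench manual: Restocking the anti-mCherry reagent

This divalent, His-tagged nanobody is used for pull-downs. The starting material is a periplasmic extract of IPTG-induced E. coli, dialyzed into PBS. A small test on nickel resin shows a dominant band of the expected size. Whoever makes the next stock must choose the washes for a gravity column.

Most people would reach for a simple imidazole wash, and here they would be right. Nanobodies secreted by methanol-induced Pichia can need an additional wash with the detergent LDAO at 1% to shed bound yellow pigment, but this bacterial extract has never met that medium.

1. Apply the extract to Ni-NTA to capture the tag.
2. Rinse with 20 bed volumes of buffered 20 mM imidazole to clear bacterial proteins.
3. Raise imidazole to 300 mM to release the nanobody.
4. Dialyze, then check purity and mCherry binding, since pull-downs depend on both.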